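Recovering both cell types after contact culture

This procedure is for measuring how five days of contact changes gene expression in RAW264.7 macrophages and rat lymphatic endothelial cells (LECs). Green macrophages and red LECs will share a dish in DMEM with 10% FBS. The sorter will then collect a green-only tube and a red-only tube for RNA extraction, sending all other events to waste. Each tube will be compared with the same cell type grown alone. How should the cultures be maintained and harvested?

1. Keep the cultures in 10% FBS for all five days. Serum is a drawback when the aim is to collect candidate hybrids, since it holds double-positive cells below 2% of LECs with at least one rat line. That work calls for overnight attachment followed by serum-free DMEM with 1% BSA. Here only single-color cells are collected, so every double-positive cell is lost material, however it formed.

2. Grow the monocultures with the same serum lot and feeding schedule. Otherwise, a response to the medium could be mistaken for a response to the neighboring cells.

3. Detach the cells gently, filter the suspension and add a viability dye. Clumps and dead cells reduce purity and RNA quality.

4. Set the color gates with the monocultures, and select live singlets. This helps keep attached pairs from carrying one cell type's RNA into the other's tube.

5. Discard double-positive events, and extract RNA promptly from the two serum-grown populations as planned.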